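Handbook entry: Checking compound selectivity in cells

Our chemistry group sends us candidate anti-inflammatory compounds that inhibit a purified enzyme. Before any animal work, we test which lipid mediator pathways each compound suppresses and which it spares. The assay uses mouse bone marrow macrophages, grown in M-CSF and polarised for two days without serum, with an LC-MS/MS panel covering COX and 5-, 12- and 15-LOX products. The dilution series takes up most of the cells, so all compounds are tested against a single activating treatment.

Activate the cells for 3 hours with 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium. The customary A23187 treatment (2.5 µM, 15 minutes) can produce substantially less in this cell type. If a product is barely detectable without compound, you cannot tell whether it has been inhibited or spared.

1. Reserve one ready-made batch for the whole compound series, because batches may differ in potency.
2. Use donors of one sex. Female cells can make several times more mediators, which could swamp a compound's effect.
3. Change each well of a six-well plate to 1.5 mL PBS with 1 mM calcium chloride, since substrate release depends on calcium. Pretreat with compound or solvent.
4. Add 15 µL conditioned medium and leave for 3 hours at 37 °C. Give baseline wells of each phenotype 15 µL uninoculated broth, and prepare a cell-free stimulus blank to reveal signals from the reagent itself.
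5. Collect supernatants into 3 mL ice-cold methanol with deuterated standards, which stops synthesis and allows correction for losses.
6. Assess viability and cell protein, because dead or missing cells can mimic inhibition.
7. Chill samples at −20 °C for over 2 hours to precipitate protein, then centrifuge, acidify and clean up on C18.
8. For each class, divide the protein-normalised amount in stimulated, compound-free wells by that in broth wells. Calculate inhibition only for classes that were clearly induced.

Support for this stimulus choice is limited, and findings elsewhere are mixed. Confirm induction on a pilot plate before using up compounds, and titrate dose and duration if signals are low or cells are lost. Do not rely on this assay for platelet-activating factor, which responds little to either stimulus in these cells.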